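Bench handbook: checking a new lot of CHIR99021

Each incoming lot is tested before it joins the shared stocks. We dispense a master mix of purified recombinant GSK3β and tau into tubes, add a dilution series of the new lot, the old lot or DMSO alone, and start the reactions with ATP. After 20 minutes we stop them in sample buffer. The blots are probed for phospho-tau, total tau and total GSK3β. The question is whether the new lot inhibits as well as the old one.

These reactions contain a fixed amount of purified enzyme, with no cellular machinery to make or remove it. In living cells, such as SH-SY5Y given 10 µM for 24 hours, CHIR99021 can lower total GSK3β. Matching bands cannot be demanded there, and phospho-Ser9/total may climb through its denominator alone. That cellular response cannot occur in these tubes, so use the ordinary checks.

1. Confirm that total GSK3β matches across lanes within pipetting variation, because a tube short of enzyme would mimic inhibition.
2. Rerun any mismatched lane, and remake the reaction if it still differs, since the cause is technical.
3. Divide phospho-tau by total tau, using unsaturated, background-subtracted bands, to correct for the substrate loaded.
4. Calculate percent activity as 100 × (ratio with drug)/(ratio with DMSO), which puts both lots on one scale.
5. Plot activity against concentration and compare the concentrations giving half-maximal inhibition. Keep ATP identical, because the drug competes with it.
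6. Accept the new lot if the difference lies within the repeat variation of the old lot, since the assay cannot resolve anything smaller.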